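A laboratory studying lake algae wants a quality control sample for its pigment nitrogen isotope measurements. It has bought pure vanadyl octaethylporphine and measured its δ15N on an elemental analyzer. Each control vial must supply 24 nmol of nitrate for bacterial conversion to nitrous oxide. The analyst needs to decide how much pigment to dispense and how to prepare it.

Dispense 6 nmol, since each molecule carries four nitrogen atoms and strongly alkaline persulfate converts nearly all of them to nitrate. Dry the pigment completely in a combusted vial, add 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M NaOH, cap tightly, and autoclave, starting with 55 minutes at 120°C.

A water-repellent film looks as though it should need ultraviolet treatment first, and poor recoveries with weakly basic persulfate encourage that belief. The likely fault in those recipes, however, is too little hydroxide. An analyst who allowed for a 10% yield would dispense 60 nmol and make ten times the nitrate required.

The mechanism is unproven and the evidence is limited to pure standards, so verify the first batch. Blank-corrected nitrate should approach 24 nmol, and δ15N should fall within about 0.4‰ of the elemental analyzer value. For the algal extracts themselves, retain six hours of irradiation in dichloromethane before drying until treated and untreated splits agree in both yield and δ15N.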